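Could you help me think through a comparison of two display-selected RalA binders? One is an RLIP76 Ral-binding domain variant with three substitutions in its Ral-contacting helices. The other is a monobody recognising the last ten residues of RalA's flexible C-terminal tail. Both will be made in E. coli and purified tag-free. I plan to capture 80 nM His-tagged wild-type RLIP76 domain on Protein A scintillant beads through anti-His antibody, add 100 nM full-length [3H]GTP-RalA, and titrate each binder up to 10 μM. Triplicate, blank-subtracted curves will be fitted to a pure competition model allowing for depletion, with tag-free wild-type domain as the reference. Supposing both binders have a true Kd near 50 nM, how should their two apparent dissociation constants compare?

Your counts come from labelled RalA held near the bead by the wild-type domain, so a binder registers only if it moves RalA into solution. The RLIP76 variant should do that by occupying the switch regions. Selection could in principle have moved its binding site, but three substitutions in the existing contact helices make that very unlikely.

The monobody takes RalA along a different route. Its epitope lies at the end of a flexible tail, well away from the switches, so RalA can bind it and the captured domain together. That ternary complex stays on the bead with its tritiated GTP and still scintillates. Mimicking 50 nM competition would require nearly mutually exclusive binding, which a small protein on a flexible tether is unlikely to cause.

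The two apparent constants should therefore differ greatly. The variant should fit near 50 nM, with an IC50 somewhat higher. The monobody should give an essentially flat curve up to 10 μM and no meaningful fitted Kd, looking like a non-binder despite its equal affinity. Measure both directly by SPR or ITC against full-length GTP-loaded RalA, checking by intact mass that its protease-sensitive tail is still present.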